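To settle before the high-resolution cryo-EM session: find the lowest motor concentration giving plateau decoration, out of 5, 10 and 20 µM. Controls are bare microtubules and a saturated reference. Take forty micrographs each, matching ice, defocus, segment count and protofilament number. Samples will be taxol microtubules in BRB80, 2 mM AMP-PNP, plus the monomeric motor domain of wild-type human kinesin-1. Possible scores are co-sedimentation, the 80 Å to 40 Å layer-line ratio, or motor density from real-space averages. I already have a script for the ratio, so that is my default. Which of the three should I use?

Motor added to the microtubules can bind the lattice, stay in solution, aggregate or stick to surfaces. With 2 mM AMP-PNP, wild-type kinesin-1 heads bind tightly at one site per tubulin dimer. A monomeric construct has no partner head to dangle or bridge neighbouring microtubules, so specifically bound motor adds mass at a regular 80 Å spacing. Some protein may be lost to the support, blotting paper or air-water interface, which makes occupancy on the frozen grid the relevant quantity. Co-sedimentation misses those losses and can count pelleted aggregates as bound motor.

In the images, free or randomly adsorbed motor contributes background but no layer line. Bare microtubules give little signal at 80 Å because alpha and beta tubulin look so similar, while their monomer repeat gives a clear 40 Å line. Filling the motor sites strengthens the 80 Å line. It could fade again if extra heads occupied equivalent positions on the intervening monomers, but this motor's one-per-dimer binding rules that out. Bound heads also contribute at 40 Å, so the ratio need not be proportional to occupancy. You only need to see where it levels off, however, and the bare and saturated controls establish both ends.

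Between the grid and the final score, ice thickness and defocus could alter the two lines unequally, protofilament number could change the diffraction pattern, and segment count could change the noise. You are matching all four. The saturated reference also prevents you from mistaking 20 µM for a plateau merely because it is the highest concentration tested. Real-space averages would show where the motor sits, but that is not in doubt, and they require register and seam assignment that adds work and can favour well-decorated segments.

Use the layer-line ratio with your existing script, and take into the session the lowest concentration that matches the saturated reference within the uncertainty across micrographs.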